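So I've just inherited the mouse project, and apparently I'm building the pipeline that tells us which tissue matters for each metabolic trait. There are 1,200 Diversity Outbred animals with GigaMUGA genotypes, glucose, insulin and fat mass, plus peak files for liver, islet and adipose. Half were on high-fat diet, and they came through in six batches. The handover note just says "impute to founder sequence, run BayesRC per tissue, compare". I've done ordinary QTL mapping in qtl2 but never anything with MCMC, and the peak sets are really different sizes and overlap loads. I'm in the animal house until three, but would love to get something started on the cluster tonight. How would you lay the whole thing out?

I'd fit the tissues jointly, because separate runs reward the biggest peak set and count shared peaks repeatedly. Tonight, just start the genotype work.

- Check sample identity, sex and genome builds, then run calc_genoprob and genoprob_to_alleleprob in qtl2. Impute by chromosome using genoprob_to_snpprob and the founder variant database.
- Log insulin and any other skewed traits, then adjust for sex, diet and batch, checking whether diet and batch are confounded.
- Make exclusive classes for liver only, islet only, adipose only, shared and background. Prune near duplicate variants within classes.
- Time a short BayesRC pilot, then try five chains of 50,000 iterations per trait, discarding the first 20,000. Class variances should have overlapping traces and R-hat below about 1.05. Otherwise, run longer.
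- Compare each class's share of variance divided by its share of variants, with credible intervals. Use circularly shifted peaks as the null, and repeat with equal numbers of top peaks per tissue.

Expect wide intervals, since DO haplotype blocks span megabases and 1,200 mice may not separate the tissues. Simulate a liver-driven trait on your genotypes before the full runs to see whether you recover liver. Use a realistic heritability, put every causal variant in liver peaks and note how much variance still lands in background, whose many linked variants can absorb signal and understate enrichment. If MCMC is too slow, use REML in GCTA with one relationship matrix per class. If neither separates tissues, examine peaks and eQTL under your qtl2 hits.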